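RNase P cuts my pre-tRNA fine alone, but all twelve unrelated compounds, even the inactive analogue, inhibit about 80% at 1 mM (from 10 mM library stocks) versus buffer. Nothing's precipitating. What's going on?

It's almost certainly the solvent. Assuming your stocks are in DMSO, going from 10 mM to 1 mM puts 10% DMSO in every compound reaction, while your buffer control has none. That would explain why twelve unrelated compounds, including the inactive analogue, all give the same inhibition. A DMSO level that's harmless with a minihelix in high magnesium and salt can strongly slow pre-tRNA cleavage in a lower-salt buffer.

To check, run the enzyme in your exact substrate and buffer mix with 0, 0.5, 1, 2, 5 and 10% DMSO and no compound, keeping the order of addition and preincubation the same. If 10% gives about 80% inhibition, you have your answer, and the series also tells you how much the assay tolerates.

Then retest at a level that costs little activity, usually 1 to 2% at most, which gives you 100 to 200 µM compound from your current stocks. If you need 1 mM, as you might for fragments, make 50 to 100 mM stocks from powder where solubility allows. Or dissolve the powder in PEG 200, which can work at 10% final, but check solubility and repeat the solvent titration first. Keep solvent identical in every compound reaction and calculate inhibition against a matching vehicle control. Keep your buffer control too, so solvent inhibition stays visible. For dose responses, do the serial dilution in the stock solvent and transfer equal volumes, or you'll be titrating solvent too and can get a convincing but false IC50.

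If DMSO alone is harmless, look for something else the compound reactions share. Check that adding the stock isn't displacing buffer and lowering your magnesium, and test solvent from a blank library well, since it may differ from your bench bottle. With a fluorescence readout, add compound to a finished reaction to see whether the signal itself drops. Aggregation can also occur at 1 mM without visible precipitate and is often relieved by 0.01% Triton X-100, though it would rarely be this uniform.

Don't write off the compounds yet, because with only 20% of the activity left, modest real inhibition could easily be hidden.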